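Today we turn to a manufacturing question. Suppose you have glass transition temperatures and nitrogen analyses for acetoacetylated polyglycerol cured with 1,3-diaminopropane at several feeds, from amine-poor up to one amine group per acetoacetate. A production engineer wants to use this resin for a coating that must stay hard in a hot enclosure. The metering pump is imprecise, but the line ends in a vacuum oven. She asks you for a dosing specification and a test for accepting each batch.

Your specification depends on what Tg does beyond your last data point. If you assume a plateau, you will tell her to dose generously and let the oven remove the rest. With a long diamine, that is sensible, since pendant amines exchange into crosslinks as the surplus leaves.

But count the atoms here. Three spacer carbons, two nitrogens and one enamine carbon make a six-membered ring. A diaminopropane attached at one end can apparently close that ring, forming an aminal that uses up a site, connects nothing and survives the oven. Overdosing therefore lowers the softening temperature.

So she needs an upper limit as well as a lower one. Start with 1.0–1.2 amine groups per acetoacetate. The limits are approximate and the mechanism is only probable, so measure stripped films at closely spaced ratios between 1 and 2.5, and keep the range that meets her temperature requirement. If the pump cannot hold that range, evaluate a longer diamine.

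Accept batches on Tg together with swelling or rubbery modulus. Nitrogen analysis could pass an overdosed batch, because rings contain nitrogen too.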